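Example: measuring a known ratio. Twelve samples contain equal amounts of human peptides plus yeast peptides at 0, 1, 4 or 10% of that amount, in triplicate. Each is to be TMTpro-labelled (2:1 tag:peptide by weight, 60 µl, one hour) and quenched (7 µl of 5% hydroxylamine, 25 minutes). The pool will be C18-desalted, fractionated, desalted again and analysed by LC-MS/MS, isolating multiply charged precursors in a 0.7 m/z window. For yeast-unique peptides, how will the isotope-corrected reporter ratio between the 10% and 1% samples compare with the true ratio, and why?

Your ratio could be distorted either in the tube or in the instrument, so take the chemistry first. Assuming 100 µg of peptide, 200 µg of tag is roughly 0.4–0.5 µmol against 0.1–0.15 µmol of amines. That is about a threefold excess, which another 10% of peptide won't exhaust in properly buffered samples.

Could surviving tag cross-label peptides after pooling? The quench supplies about 10 µmol of hydroxylamine, roughly 0.16 M and twenty times the starting tag. It consumes NHS esters within minutes, so 25 minutes is ample. Spent tag is largely removed by desalting and fractionation, and singly charged remnants aren't selected as precursors.

Co-isolation matters much more. Yeast averages only 3.75% of the human amount, so human material outweighs it about 27-fold. Fractionation and a 0.7 m/z window reduce overlap, but some human ions will still fragment alongside each yeast precursor, adding about equally to every channel. With the 1% yeast signal set to one and that background called b, you measure (10 + b)/(1 + b). If human ions supply 10% of the summed reporter signal, b is about 0.4 and the ratio about 7.4. At 20% it is 5.6, and at 50% about 2.9.

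Expect a ratio compressed below ten, roughly 4–8 for typical peptides with MS2 quantification, with abundant, cleanly isolated ones approaching ten and weak ones falling lower. Isotope correction cannot remove this, because the background consists of real reporters from human peptides. Your 0% channels estimate it directly, and subtracting them should move the ratio back towards ten, with added noise.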